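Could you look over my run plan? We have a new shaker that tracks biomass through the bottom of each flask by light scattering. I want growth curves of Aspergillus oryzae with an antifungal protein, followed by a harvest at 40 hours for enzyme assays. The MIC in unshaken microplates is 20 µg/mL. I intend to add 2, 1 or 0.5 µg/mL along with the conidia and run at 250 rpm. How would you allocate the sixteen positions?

Spend the first run finding the dose, because all three curves could be flat. With vigorous shaking, roughly MIC/60 at inoculation can abolish growth, and half that can remove about 95% of the harvest, even with richer broth and more conidia. Evidence beyond one protein and fungus is lacking, so search widely.

Run duplicate untreated flasks and seven duplicate twofold doses from 1.25 to about 0.02 µg/mL under your final conditions. Weigh the mycelium at 40 hours, extend the range if necessary, and keep a dose giving reproducible inhibition with enough material.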